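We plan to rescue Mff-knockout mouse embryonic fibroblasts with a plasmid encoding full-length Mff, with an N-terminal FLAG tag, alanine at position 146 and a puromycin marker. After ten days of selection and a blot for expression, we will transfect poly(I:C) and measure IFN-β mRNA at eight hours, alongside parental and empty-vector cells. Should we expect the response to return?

A band shows presence, which can promise too much when something further is needed for function. Drug-treated malaria parasites, for example, can display an early sexual marker more often without yielding more sexual forms. With stable wild-type Mff, the protein can be present while interferon stays low, probably because of excessive inhibitory phosphorylation at serine 146.

That requires a residue that can accept the phosphate, though, and your alanine cannot. You have the S146A variant, which restores cytokine induction even in selected lines of these fibroblasts.

So expect IFN-β to rise above the empty-vector knockout, whether or not the mitochondria obviously shorten. Select the cells, confirm expression and run the eight-hour assay just as you planned.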